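Read hastily, a long fluorescence lifetime says that a mutant protein has stopped associating, since a nearby partner's tag would shorten it. Yet a mutation can lengthen the baseline itself, for unknown reasons, and borrowing the wild-type baseline then hides association. Whenever we impose a value without testing it, our answer inherits its error.

Now consider a movement laboratory.

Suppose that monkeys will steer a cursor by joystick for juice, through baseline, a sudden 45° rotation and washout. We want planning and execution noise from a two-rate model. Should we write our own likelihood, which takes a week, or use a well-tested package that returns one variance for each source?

The package lends every trial the same planning variance, just as our microscopist lent every mutant the same baseline, and any mismatch has to land somewhere. Here it could make a wavering plan look like an unsteady hand.

In humans, planning noise appears to grow with the fast state's magnitude, and ignoring this exaggerates execution noise at planning's expense. In monkeys we can only suspect it, and no reference sample will tell us.

So write your own. Let fast planning variance be a constant plus a fitted multiple of the squared fast state. Compare that with constant noise and with error-dependent execution noise. Rather than trusting AIC alone, subtract the noise-free trajectory and check lag-one autocovariance against simulations, in 21-trial windows. Early in learning, extra planning noise should push it up, and extra execution noise should pull it down.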